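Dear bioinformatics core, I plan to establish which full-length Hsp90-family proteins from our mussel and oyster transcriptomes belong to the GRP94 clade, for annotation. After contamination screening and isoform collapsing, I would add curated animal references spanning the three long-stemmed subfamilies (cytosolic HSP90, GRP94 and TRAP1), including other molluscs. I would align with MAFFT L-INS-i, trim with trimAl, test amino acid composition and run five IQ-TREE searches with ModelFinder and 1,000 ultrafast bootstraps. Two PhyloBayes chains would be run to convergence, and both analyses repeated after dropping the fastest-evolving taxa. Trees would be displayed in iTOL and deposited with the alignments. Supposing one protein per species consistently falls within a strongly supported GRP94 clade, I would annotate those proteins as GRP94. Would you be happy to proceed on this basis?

Assigning proteins by their position among curated references works best when the sequences align reliably and the subfamilies separated well before the species did. I am asking whether bivalve Hsp90 proteins meet those conditions, and they appear to. Cytosolic HSP90, GRP94 and TRAP1 diverged before animals arose, and full-length sequences share several hundred alignable residues. Extra copies within mussels or oysters would not blur those ancient boundaries.

The long stems make me consider long-branch attraction, which could pull a divergent sequence towards the wrong group. However, that chiefly threatens deep relationships and isolated sequences attached along a stem. A protein sitting among molluscan GRP94 references is much less vulnerable, and your composition tests, Bayesian comparison and removal of fast-evolving taxa address the plausible causes. Ultrafast bootstraps can be optimistic, but you are not relying on them alone.

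I also notice that no outgroup is specified. That would matter if you wanted to establish which subfamilies are sisters. For membership, you need a supported split separating the GRP94 references and your candidates from cytosolic HSP90 and TRAP1. That group remains a clade unless the root lies inside animal GRP94, which is implausible given the age of these subfamilies. Distant bacterial sequences would add long branches without helping your decision.

Because bivalves filter their food, their transcriptomes can contain genuine GRP94 from algae or parasites. You screen for contamination, though, and a surviving protist sequence would be unlikely to nest among molluscs. Isoform collapsing or low expression could hide a second copy, but annotating the recovered protein makes no claim about genomic copy number. Trimming may remove the signal peptide and retention motif, yet the conserved domains carry ample information for placement.

I would be happy for you to go ahead as planned. If one protein per species consistently falls within the strongly supported GRP94 clade, I am confident that the risk of misannotation is low and that the name is justified.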